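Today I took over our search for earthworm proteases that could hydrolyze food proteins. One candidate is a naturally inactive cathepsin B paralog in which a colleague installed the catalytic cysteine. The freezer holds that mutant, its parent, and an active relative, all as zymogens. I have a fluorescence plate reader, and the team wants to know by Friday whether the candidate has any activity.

My verdict should rest on freshly activated mutant compared with its matched parent. Demanding complete inhibition by 10 µM E-64 could lose a working enzyme, since repairing the nucleophile leaves every other substitution in place. It might also escape DCG-04 labeling and rapidly digest itself.

First I will align the proteins. Loss of Glu245 could make Z-Arg-Arg-AMC misleading, while changes at His110, His111, or Asp224 could weaken CA-074 binding and exopeptidase activity.

I will handle mutant and parent identically, alongside substrate blanks, a pepsin-only mock, unprocessed zymogen, and the active relative.

Timing needs the most care. With the plate ready, I will activate on immobilized pepsin at pH 4 and room temperature, sampling at 1, 2, 5, 10, and 30 minutes to find the peak. Each sample gets 10 µM pepstatin A, a spin to remove beads, and an immediate assay.

My 200 µL wells will contain about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer. I will read for thirty minutes at room temperature and use initial slopes. I will also vary enzyme concentration and scan pH, since the optimum may have shifted.

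Next I will titrate E-64 and CA-074 from 0.01 to 100 µM, preincubating for fifteen minutes. The vehicle control waits equally long so that decay cannot pass for inhibition. Residual activity equals (inhibited slope − blank slope)/(vehicle slope − blank slope).

I will report rescue if cleavage is reproducible and rises with processing and concentration while parent and mock stay at background. Protein digestion with pepstatin present will confirm it. A gel must show that the parent was processed and survived. Similar activity in the parent would suggest contamination, and an independent preparation will help exclude a batch-specific contaminant.

These settings rest on little evidence, and the structural explanations are inferred. My titration may well show ordinary sensitivity.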